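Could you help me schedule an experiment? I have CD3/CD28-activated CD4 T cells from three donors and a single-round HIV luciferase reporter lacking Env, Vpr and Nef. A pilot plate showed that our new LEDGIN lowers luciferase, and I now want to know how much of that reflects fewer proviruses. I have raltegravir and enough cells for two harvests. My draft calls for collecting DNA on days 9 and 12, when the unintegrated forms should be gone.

The copies you count in an expanding culture reflect both how many integrated and how well their host cells grew afterward. Expressing cells appear to be outgrown, even with your stripped-down reporter. Vehicle cultures then shed proviruses while cultures with drug-silenced ones keep them, so by day 9 a good inhibitor could look inactive.

Moving your first harvest forward matters most.

1. Set up vehicle, LEDGIN and raltegravir at matched multiples of each IC50. Raltegravir shows what reduced integration alone does, although high doses can also leave quiet, stable proviruses.
2. Around day 3, measure integrated copies per cell by nested Alu-LTR qPCR against a single-copy gene. Measure luciferase per unit protein too.
3. Fit the integration curve to treated/vehicle copies. Divide vehicle-normalized luciferase by that ratio to estimate relative expression per provirus.
4. Resample the same cultures around day 7 and calculate late/early copies. If this increases with dose, report late counts as persisting proviruses.

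Outgrowth is inferred from few donors, so examine retention separately in each of yours.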